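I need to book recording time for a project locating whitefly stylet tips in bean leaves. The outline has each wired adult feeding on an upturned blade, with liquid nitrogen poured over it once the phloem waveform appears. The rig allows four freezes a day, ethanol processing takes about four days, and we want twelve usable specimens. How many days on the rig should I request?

Dividing twelve by four assumes that a tiny clinging object stays put under a torrent. But a hold that is adequate during setup can fail at the first real load. I think of skin patches whose separately cured silicone adhesive stays on through assembly, then parts from the drug layer when peeled.

My load is the nitrogen. Poured directly on aphids, it tends to knock them away and pull their stylets free. I suspect the same for whiteflies, in which case three days would leave me badly short.

I will try hanging the insect beneath the leaf, with its wire anchored to the same rotating holder, and pouring on the opposite face. For aphids on thin melon leaves, even that keeps stylets in only one attempt in two or three. Borrowing that rate gives 24 to 36 freezes, or six to nine days before dissection losses. I will request nine provisionally, plus a pilot comparing retention and tissue preservation from both pouring directions, and revise the booking from its yield.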